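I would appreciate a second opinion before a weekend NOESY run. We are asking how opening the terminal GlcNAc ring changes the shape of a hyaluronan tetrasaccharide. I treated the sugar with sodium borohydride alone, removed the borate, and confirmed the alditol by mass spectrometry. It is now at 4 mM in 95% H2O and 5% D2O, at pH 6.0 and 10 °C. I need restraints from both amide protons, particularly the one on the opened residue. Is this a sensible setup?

Hyaluronan amides are normally observed near pH 6, a habit that falls short when the ring has been opened by reductive amination with 2-aminobenzoic acid and the aniline NH is needed too. That proton appears to exchange through protonation even in mild base, so the best shared pH can be around 9.4. Your ring was opened with borohydride alone, which leaves a hydroxyl group at that position. Both of your NH groups are amides, and raising the pH would simply make them exchange faster. Stay at pH 6.0.

Check that both amide signals are sharp in a 1D spectrum, using a water suppression scheme that avoids presaturation. Assign them by TOCSY, and record a carbon HSQC. Try a short NOESY before committing the weekend, since a molecule this small can have weak NOEs, and switch to ROESY if necessary.

Compare your shifts with those of the parent tetrasaccharide, and retain the known geometry wherever they agree. For the flexible alditol residue, measure three-bond couplings as well as NOEs and fit a set of conformers.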